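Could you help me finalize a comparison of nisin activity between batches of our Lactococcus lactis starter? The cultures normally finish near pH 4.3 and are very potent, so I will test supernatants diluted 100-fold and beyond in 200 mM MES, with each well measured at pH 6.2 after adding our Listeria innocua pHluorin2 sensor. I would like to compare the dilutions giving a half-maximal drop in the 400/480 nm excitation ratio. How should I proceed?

Your usual ratio will do. Added 1:1 without dilution, acidic supernatant full of lactate can fade the sensor and take away both peaks, even in strong MES. That is when you would neutralize, verify the dip at 440 nm and repeat failures. At your dilutions the buffer absorbs the acid, as a well pH of 6.2 confirms, so you need no NaOH.

Dilution can conceal weak activity, but you are titrating potent material. Run each series alongside medium and permeabilized controls, and compare the half-maximal dilutions as you propose.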